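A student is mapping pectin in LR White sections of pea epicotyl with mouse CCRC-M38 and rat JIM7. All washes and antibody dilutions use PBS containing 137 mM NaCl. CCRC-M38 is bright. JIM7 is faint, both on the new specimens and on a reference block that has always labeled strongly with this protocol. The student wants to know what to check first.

A bright wall requires an accessible epitope, a primary that binds and stays bound, and a secondary that detects it. Each requirement gives a possible cause of faintness.

The reference block is known to contain accessible epitope, so its failure points to the labeling. Retention of the primary becomes a concern when LM or JIM antibodies pass through the 500 mM NaCl buffer used for CCRC antibodies. These slides saw only 137 mM, in a protocol that has worked before, so that cause is absent and the PBS should stay.

That leaves the reagents unique to the faint slides, namely JIM7 and the anti-rat secondary. Bright CCRC-M38 vouches for neither, since it is detected with an anti-mouse secondary.

Troubleshoot them in the usual way. On adjacent reference sections, test the current and a fresh JIM7 aliquot with both the current and a proven anti-rat secondary. Hold exposure constant and include a no-primary control for each secondary. Replace whichever reagent the faintness follows, then relabel the pea sections before interpreting their pectin.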